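Why might a proven tool fail in new surroundings? A fluorescent sensor for the metabolite NADPH works in a tube, yet fails to accumulate in mitochondria despite carrying the right address tag. Shortening the link between its halves restores delivery, for unknown reasons.

The gene-editing enzyme MAD7 performs poorly in the yeast Komagataella phaffii with a nuclear address tag that serves another editor well. A tag from the yeast's Set7 protein usually helps, possibly by improving delivery. Both cases warn that a molecule must be where its work is.

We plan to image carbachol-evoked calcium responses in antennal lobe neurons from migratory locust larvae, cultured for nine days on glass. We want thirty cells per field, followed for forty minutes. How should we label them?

Any label must also occupy a particular compartment, or the activity it reports will seem weak.

| Tool | Workplace | Obstacle |
|---|---|---|
| Sensor | Mitochondria | Failure to accumulate |
| MAD7 | Nucleus | Possibly poor entry |
| Calcium dye | Cytosol | Removal after entry |

The dye's problem is staying put, and it has no address tag to repair. Cultured locust neurons rapidly sequester and expel several common membrane-permeant AM ester dyes, so another insect's recipe may understate responses.

Start with Cal-520 AM, which is known to load these cells well. Use 8 µM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3. Before interpreting responses, confirm that 5 µM calcimycin, an ionophore that admits calcium directly, produces strong brightening.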